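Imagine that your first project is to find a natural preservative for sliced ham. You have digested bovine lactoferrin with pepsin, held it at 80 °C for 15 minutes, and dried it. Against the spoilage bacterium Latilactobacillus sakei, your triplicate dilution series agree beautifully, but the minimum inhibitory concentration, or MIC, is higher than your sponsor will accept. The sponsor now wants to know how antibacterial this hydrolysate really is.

Before you answer, make it again without the hot bath. Stopping pepsin with heat can weaken such a digest roughly twentyfold, and your triplicates cannot warn you, because all three were heated.

You may object that lactoferricin survives heating. It does, but your mixture may contain very little of it. Larger fragments or cooperating peptides may be doing the work, and heat might unfold or aggregate them.

So split a fresh digest. Heat one half as before. Into the other, slowly stir 1 M NaOH until the pH holds at 8.0, which inactivates pepsin. Match their final pH and salt, freeze-dry both whole, and measure MICs as starting protein at one endpoint. Include intact lactoferrin and a salt-matched enzyme blank.

Now divide the heated MIC by the unheated MIC. A ratio of two is within assay noise, while four or more across independent digests suggests real loss. The mechanism is unproven and the twentyfold figure has thin support, so never just divide your old answer by twenty. Give your sponsor the measured unheated value.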